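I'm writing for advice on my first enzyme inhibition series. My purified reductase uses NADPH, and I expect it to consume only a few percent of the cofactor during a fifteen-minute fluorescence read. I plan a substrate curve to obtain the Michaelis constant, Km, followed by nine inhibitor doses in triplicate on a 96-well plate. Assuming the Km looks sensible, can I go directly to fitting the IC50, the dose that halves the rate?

Put one small plate between those two experiments. At your intended substrate concentration, run replicate wells with and without enzyme at no inhibitor, a middle dose and the highest dose. Look at the traces before subtracting anything.

A Km cannot stand in for this. The fluorescence assay of AKR1C3 reducing etiocholanolone yields one, yet some of its enzyme-free blanks fall faster than its reactions, most notably at high indomethacin concentrations, and subtraction gives no IC50. How widely other enzymes share this failure remains open, but slopes as shallow as yours would be easily overwhelmed.

Let the plate choose your readout:

1. If blanks have the same brightness at every dose, and their drift and scatter are minor beside the uninhibited rate, use fluorescence.
2. If the inhibitor merely lowers brightness by a steady amount, try a separate NADPH calibration for each dose, and confirm a few wells by product analysis.
3. If blank drift rivals or exceeds the reaction, quantify separated product within the linear period. Include blanks and solvent-matched uninhibited controls, and fit percent activity against log concentration.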